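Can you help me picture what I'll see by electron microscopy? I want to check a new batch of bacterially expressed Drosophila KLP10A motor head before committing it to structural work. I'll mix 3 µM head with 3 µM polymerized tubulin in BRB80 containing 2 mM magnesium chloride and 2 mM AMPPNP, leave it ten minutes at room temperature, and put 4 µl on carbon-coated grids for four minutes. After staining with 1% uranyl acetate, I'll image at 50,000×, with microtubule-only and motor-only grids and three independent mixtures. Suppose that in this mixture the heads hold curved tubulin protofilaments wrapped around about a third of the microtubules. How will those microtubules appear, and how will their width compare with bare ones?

Uranyl acetate dries around protein, so the protein appears pale against dark stain, with everything through the specimen's thickness projected into one image. A bare microtubule looks like a smooth tube with faint lengthwise lines, about 25 nm wide or somewhat more if flattened. A protofilament wrapped around it is seen nearly edge on, so it crosses the tube as a band and projects from both sides.

AMPPNP holds the heads in a tightly bound, ATP-like state, and you might wonder whether such wraps would accumulate with ATP. That would matter for a claim about their role in cells, but you are checking a batch for structural work, where trapping a stable state is the purpose.

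Expect about a third of the microtubules to carry collars or stretches of transverse stripes, with knobbly edges. Closed rings will lie roughly perpendicular to the axis, while spirals will give slightly slanted bands, and closely packed turns may resemble a ribbed sleeve. The heads and outer protofilament together add roughly 8 to 12 nm on each side, giving an estimated width of 40 to 50 nm, or about one and a half to two times that of bare microtubules. This will be easy to see at 50,000×.

The remaining microtubules should look smooth or slightly thickened by bound heads, and neither control should show collars. Seeing wraps in all three mixtures would be good evidence that the batch binds and curves tubulin as it should.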